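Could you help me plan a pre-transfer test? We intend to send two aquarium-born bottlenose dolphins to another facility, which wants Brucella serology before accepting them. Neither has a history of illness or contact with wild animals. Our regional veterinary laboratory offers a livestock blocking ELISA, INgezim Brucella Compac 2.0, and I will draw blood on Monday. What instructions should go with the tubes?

Ask for a final serum dilution of 1:20, with the usual 40% inhibition cut-off. The livestock instructions could needlessly stall your transfer, since they flag about a quarter of presumed brucellosis-free zoo dolphins at 1:5 and one in fifteen at 1:10. Twentyfold dilution removes those reactions yet still catches culture-positive striped dolphins, whereas fortyfold can lose an infected animal. We have only a rough idea of sensitivity, and I would reconsider if culture-confirmed dolphins began reading negative at 1:20. For Monday, write 1:20 on both submission forms.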